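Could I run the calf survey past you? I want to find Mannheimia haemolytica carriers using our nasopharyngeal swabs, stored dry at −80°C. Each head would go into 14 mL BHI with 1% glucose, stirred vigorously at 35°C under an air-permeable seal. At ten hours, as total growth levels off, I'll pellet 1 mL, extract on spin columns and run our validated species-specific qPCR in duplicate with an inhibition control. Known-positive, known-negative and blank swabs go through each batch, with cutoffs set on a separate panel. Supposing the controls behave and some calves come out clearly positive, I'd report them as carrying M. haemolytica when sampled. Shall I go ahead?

The first thing I weighed is whether M. haemolytica gets enough growth before the broth gives out. Dry freezing may kill much of the inoculum, and faster nasal organisms could take over. The glucose, at roughly 55 mM, could also yield enough acid to overwhelm the buffer in BHI once oxygen demand outruns stirring. Your target might therefore stall or start dying before ten hours. However, qPCR doesn't need living cells, and their DNA should largely persist over that interval. Poor enrichment could hide a carrier, but it would not create one.

Column loading is another possibility. A millilitre of dense culture holds roughly one to several billion bacteria, around the limit of many spin columns. Overloading could reduce recovery or carry inhibitors through, but your inhibition control checks the latter, and both would again cost you positives. The same goes for testing only a fourteenth of the broth.

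False positives would matter more. Vigorous stirring can generate aerosols, and enrichment could magnify a small transfer, but the vessels are covered and your blanks and negative swabs go through each batch. Clean controls make contamination an unlikely explanation for clear positives. Related Mannheimia species may grow too, but the validated assay and independently set cutoffs address that.

What matters is that your claim is limited to positive calves carrying the species when sampled. It doesn't depend on negative calves being free of it, or on the signal after enrichment reflecting the original load.

I would go ahead as planned. The main remaining risk is missing some carriers, and I am fairly confident that clear positives, with the controls behaving, support the report you propose.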